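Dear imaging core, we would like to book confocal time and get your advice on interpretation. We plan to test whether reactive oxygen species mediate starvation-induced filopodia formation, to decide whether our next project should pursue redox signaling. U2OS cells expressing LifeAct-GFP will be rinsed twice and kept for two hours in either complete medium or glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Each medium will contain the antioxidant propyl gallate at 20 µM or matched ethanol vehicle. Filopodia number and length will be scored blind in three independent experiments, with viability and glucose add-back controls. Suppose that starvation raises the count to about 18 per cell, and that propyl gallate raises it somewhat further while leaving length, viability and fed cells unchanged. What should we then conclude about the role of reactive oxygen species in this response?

An antioxidant that fails to lower the count seems to argue against reactive oxygen species driving the response, and a further rise might even suggest that they restrain it. Both readings depend on propyl gallate having lowered oxidant levels in the starved cells, which nothing here measures.

I can set aside ethanol because the vehicle is matched, and scoring bias because you count blind. Unchanged viability makes it less likely that you are counting retraction fibers on dying cells. A ceiling at 18 does not fit either, since the count rises further.

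The media concern me more. Your BSA is about 75 µM, enough to bind some of the 20 µM drug. Complete medium presumably contains serum albumin too, though, and simple loss of free drug would not explain an increase. What could explain it is that propyl gallate can oxidize in culture medium and generate hydrogen peroxide, helped by the iron in DMEM. Fed cells have glucose to regenerate the NADPH used in peroxide removal, and they may get further protection from serum and pyruvate. Your starved cells lack glucose and serum, and many glucose-free formulations omit pyruvate as well.

The same dose could therefore be harmless in complete medium while adding to the oxidant load during starvation. If oxidants promote filopodia, I would expect exactly your pattern, with more filopodia in starved cells and no change in fed ones. The fed control cannot exclude this, and neither can glucose add-back, which restores antioxidant capacity along with fuel. Peroxide can also signal at levels well below those that kill.

I am not sure that this is what would be happening, since real scavenging or an unrelated drug effect could give the same counts. I am confident, however, that the result would leave the role of reactive oxygen species unresolved. You could conclude only that propyl gallate enhances the response in this starvation medium.

Before choosing the next project, I would use the booking to repeat the four conditions with and without added catalase, measuring peroxide in parallel cells with a pH-insensitive sensor such as HyPer7. Those cells should lack LifeAct-GFP, whose fluorescence overlaps. That will show which way the drug moves peroxide and whether filopodia follow.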